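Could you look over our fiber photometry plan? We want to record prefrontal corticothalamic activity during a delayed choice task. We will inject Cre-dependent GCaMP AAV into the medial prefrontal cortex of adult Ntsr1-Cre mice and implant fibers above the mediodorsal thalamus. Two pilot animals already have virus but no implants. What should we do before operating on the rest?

Terminal signals come from whichever Cre-expressing neurons send axons beneath your fiber, and labs disagree about those neurons in prefrontal cortex. A line listed as GN209 labels mostly layer 6 corticothalamic cells, with some in layer 5. GN220 can skip layer 6 and label a small layer 5a population that heavily innervates nucleus accumbens, so your fiber might record almost nothing. Identify your line, but check the pilots regardless, since the founder explanation is untested. Immunostain GCaMP, counterstain layers with calbindin and Ctip2, and image both targets before choosing implant coordinates.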